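Can six pass for four? On a column that sorts proteins by size, it can. A compact or dissociating assembly of six subunits may emerge where four are expected, apparently confirming a published structure. Shape and mass both affect the journey, so different objects can arrive together. Any measurement that yields just one position allows such coincidences.

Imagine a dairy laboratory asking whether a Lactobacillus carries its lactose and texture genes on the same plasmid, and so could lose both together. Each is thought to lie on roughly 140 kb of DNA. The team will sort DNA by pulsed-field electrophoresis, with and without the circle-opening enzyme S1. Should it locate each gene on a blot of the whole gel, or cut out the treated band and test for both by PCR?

Like a fraction from the column, a gel slice is defined only by how its contents travel. A circular plasmid can stick in the loading well, then, once opened, run alongside a linear one of similar length. Both lanes would show one band, PCR would find both genes, and two plasmids would be declared one.

The blot is the better choice, because a band unchanged by S1 means only "at least one plasmid". Use the genome sequence to make probes unique to each candidate, and transfer the wells too. If one gene stays in the untreated well while the other migrates, they have different carriers. Some circles migrate without S1, however, so before calling either plasmid linear, cut it at a single site far from its supposed ends. A line falls into two shorter pieces, while a ring opens into one of full length.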